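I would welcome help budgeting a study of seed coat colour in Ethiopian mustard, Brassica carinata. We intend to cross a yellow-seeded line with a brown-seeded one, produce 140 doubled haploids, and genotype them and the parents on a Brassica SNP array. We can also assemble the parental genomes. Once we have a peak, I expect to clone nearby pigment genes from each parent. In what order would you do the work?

Put one free check ahead of the cloning. In oilseed rape, a SNP can map a trait accurately although one parent has lost that segment and carries an extra homoeologous copy instead. The evidence covers a single replacement on the 60K array, so it is a possibility to test in your B and C subgenomes. I would try this order.

1. Keep the raw calls, because routine filtering deletes the best clue. Around the peak, find any stretch of markers that fails in one parent and roughly seventy lines. Label each line by that stretch, even where a few SNPs within it work, and compare seed colour.

2. If there is such a stretch, budget for about tenfold long reads from the affected parent. Map them to the intact parent's assembly with secondary alignments excluded, and divide local depth by the chromosome mean. Expect about one normally, or zero paired with two at the homoeologue for a replacement.

3. Locate the subgenome switches with subgenome-specific 15-mers, then amplify and sequence both junctions.

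Clone as planned if nearby markers call normally and both parents have normal depth at both copies. If one copy is gone, genotype its presence and investigate both the missing genes and their duplicated counterparts.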